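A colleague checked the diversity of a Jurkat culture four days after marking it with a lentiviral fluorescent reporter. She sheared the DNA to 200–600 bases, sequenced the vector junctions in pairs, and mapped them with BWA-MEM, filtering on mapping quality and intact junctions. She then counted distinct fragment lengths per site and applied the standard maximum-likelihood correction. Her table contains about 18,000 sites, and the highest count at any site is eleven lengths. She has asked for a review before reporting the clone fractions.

Report the fractions as calculated, dividing each site's corrected fragment count by the total. Length counting underestimates a clone when it contributes so many molecules that they keep breaking at positions already seen. Such dominant clones are better measured with unique molecular identifiers, or checked against raw reads. Here the largest site occupies eleven of several hundred available lengths, so coincident breaks are rare and the correction handles them. Her mapping also uses no whole-read identity cutoff that could conceal a large clone. There is no reason to rebuild the libraries.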